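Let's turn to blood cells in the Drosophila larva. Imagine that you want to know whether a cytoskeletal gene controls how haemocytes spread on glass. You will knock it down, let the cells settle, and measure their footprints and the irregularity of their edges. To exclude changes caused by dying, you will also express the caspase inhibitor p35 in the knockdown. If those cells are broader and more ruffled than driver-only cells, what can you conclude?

Before answering, ask what a cell with only p35 looks like. I raise this because of the adult fly intestine. There, one line expressing another caspase inhibitor, DIAP1, makes stem cells larger all by itself. Larger stem cells also have more convoluted outlines, inhibitor or no inhibitor. So an apparent failure to rescue can come from the rescuing transgene.

It isn't established that this carries over to p35 or to haemocytes, and you should not presume your line harmless to morphology. Cross that same p35 line to the same driver without the knockdown. Collect larvae of matching age, and plate and image every genotype together. Compare p35-only footprints with driver-only footprints to see whether large cells become more common.

Now compare your two p35 groups. If the knockdown adds enlargement, you have support for persistence. If both are equally enlarged, you cannot tell persistence from replacement. For ruffling, try cells of comparable area, and keep the full population in view, since selecting can hide a real effect. When you draw up your crosses, write down p35 alone first.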